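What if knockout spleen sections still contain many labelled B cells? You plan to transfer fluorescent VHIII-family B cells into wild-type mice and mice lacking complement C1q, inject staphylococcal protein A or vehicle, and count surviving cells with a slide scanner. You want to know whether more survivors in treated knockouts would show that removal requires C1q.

Cell loss after protein A depends on host IgG, however the cells are counted. In C1q-deficient mice, human polyclonal IgG roughly doubles depletion, to wild-type levels, so images alone cannot establish a need for C1q. Assay both genotypes' sera for total IgG, subclasses and protein A-binding IgG. If they differ, repeat with and without 1 mg of human polyclonal IgG, given intraperitoneally to both genotypes 24 hours before transfer. Matching sera or a persistent gap call for C1q add-back. If the gap closes, write only "not required when this IgG is supplied".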